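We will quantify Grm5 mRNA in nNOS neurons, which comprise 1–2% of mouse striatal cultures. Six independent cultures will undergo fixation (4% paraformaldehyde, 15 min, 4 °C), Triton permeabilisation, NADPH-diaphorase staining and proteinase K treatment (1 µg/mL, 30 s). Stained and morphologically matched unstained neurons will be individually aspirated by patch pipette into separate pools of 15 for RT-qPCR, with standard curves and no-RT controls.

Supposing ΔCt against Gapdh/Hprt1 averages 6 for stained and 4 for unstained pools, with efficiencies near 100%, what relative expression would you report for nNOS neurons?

The stained pools need two more cycles relative to their references, so I am asking whether anything in the collection could manufacture a fourfold difference.

My first thought is that a pipette aimed at a rare cell could take the wrong neuron or some neighbouring material. However, diaphorase activity that survives aldehyde fixation is a good marker of striatal nNOS neurons, and the dark cells are picked individually under visual control. One or two mistakes among 15 would make the pools more alike, as would fragments of ordinary neighbouring neurons. To create the difference, Grm5-poor material would have to supply roughly three quarters of the reference RNA in the stained pools while sparing the unstained ones. That seems implausible for matched cells from the same cultures.

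I also wonder about the formazan deposit, since only one group contains it. It could reduce RNA recovery or reverse transcription, but a general loss delays target and references together and cancels in ΔCt. It would have to affect Grm5 four times as much as Gapdh and Hprt1. Standard curves on clean template would not exclude that, but both groups share the fixation, staining solution and digestion, and I see no good reason for so selective an effect with short amplicons and Ct values in the quantifiable range.

Lastly, the references could differ between cell types. Modest differences are plausible, but two genes from separate pathways would need to average fourfold higher in nNOS neurons to erase the result, which is unlikely.

I would report ΔΔCt = 6 − 4 = 2, giving a relative expression of 2^−2 = 0.25. The nNOS neurons have about one quarter of the Grm5 mRNA level of matched unstained neurons, normalised to Gapdh/Hprt1.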